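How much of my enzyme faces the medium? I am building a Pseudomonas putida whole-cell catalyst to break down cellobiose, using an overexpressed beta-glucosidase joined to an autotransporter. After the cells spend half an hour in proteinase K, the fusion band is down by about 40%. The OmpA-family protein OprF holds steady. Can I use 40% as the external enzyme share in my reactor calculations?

Taking 40% at face value could count periplasmic enzyme as external. Bulky folded cargo can disturb the envelope enough for protease to enter, and anchored proteins may conceal this. In E. coli, OmpA can largely survive while soluble periplasmic protein falls by about half. The evidence for that is narrow, so test your own host.

Choose a soluble periplasmic protein such as SurA, and verify that proteinase K destroys it in lysed cells. Then quantify it alongside the fusion in mock and digested aliquots of the same induced culture. A plasmid-free strain cannot tell you what your construct does to the envelope.

Let F and S be the surviving fractions of fusion and marker. If replicates cannot separate them, you have no demonstrated external enzyme. If F is distinctly smaller, 1 − F/S is a crude, unvalidated estimate that presumes equal internal digestion. When S is low, try 60 minutes on ice or less inducer before modelling anything.

Back up any positive result with immunofluorescence of unpermeabilized cells, including surface and periplasmic controls.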